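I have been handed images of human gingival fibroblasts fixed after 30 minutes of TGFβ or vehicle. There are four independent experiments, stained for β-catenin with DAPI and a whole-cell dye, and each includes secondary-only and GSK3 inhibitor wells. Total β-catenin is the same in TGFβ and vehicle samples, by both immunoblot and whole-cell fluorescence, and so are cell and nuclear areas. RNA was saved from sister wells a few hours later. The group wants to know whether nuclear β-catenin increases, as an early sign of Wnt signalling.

My default would be to compare nuclear intensities. Is there any reason not to?

That reading goes wrong when a treatment raises β-catenin everywhere. A couple of days of TGFβ can do this in fibroblasts, increasing even the nuclear and dephosphorylated "active" pools without turning on Wnt transcription. In that case I would need each cell's background-corrected nuclear:cytoplasmic ratio to cancel the shared rise.

Here, though, total β-catenin is unchanged by two measures, so there is no shared rise to cancel. The cells have not changed size either. A brighter nucleus would mean that more of the existing protein is there, and nuclear intensity answers the question. I will go ahead as usual.

1. I will confirm that acquisition settings match within each experiment and that the nuclei are not saturated.
2. I will outline nuclei on DAPI, using the same rules for every well.
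3. I will measure mean β-catenin intensity in each nucleus and subtract the nuclear mean of that experiment's secondary-only cells.
4. I will check that the GSK3 inhibitor wells have brighter nuclei than vehicle. If they do not, a negative result for TGFβ tells me little.
5. I will take the median for each condition in each experiment and compare TGFβ with vehicle as four pairs, reporting the difference with its confidence interval and the unchanged totals beside it.

An increase would support nuclear entry. Before calling it Wnt activation, I will measure AXIN2 in the saved RNA, since laboratories disagree about what TGFβ does to this pathway and it needs checking in our own cells. If nuclear intensity stays level, I will report no detectable increase at 30 minutes, which leaves a weak or later response open.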